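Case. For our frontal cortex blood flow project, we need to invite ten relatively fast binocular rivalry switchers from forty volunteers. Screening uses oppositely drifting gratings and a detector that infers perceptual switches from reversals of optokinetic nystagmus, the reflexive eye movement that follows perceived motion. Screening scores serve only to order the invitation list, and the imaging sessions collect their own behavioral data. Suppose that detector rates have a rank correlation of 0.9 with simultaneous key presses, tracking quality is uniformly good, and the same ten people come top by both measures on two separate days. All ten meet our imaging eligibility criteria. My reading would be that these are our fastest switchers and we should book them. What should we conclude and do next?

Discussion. I need ten people who switch relatively quickly, so the question is whether anything in this screen could put the wrong names at the top. The detector sees eye movements, and blinks, dropouts or the resetting phases of nystagmus could be counted as reversals. Someone with noisy traces might then look fast. But tracking is uniformly good, and key presses pick the same ten, so I can drop that explanation.

The key presses are themselves a task. Reporting directs attention, can change switching rates and recruits frontal cortex. That would matter if screening scores were used to explain blood flow, but they only order invitations, and imaging collects its own behavior. Could the top ten just be eager button pressers? Their eyes reverse often too, which a loose reporting criterion alone would not produce.

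Then I wonder about the gratings. They drive the eyes as well as perception, and following one grating changes the retinal motion of both. That feedback, along with contrast and speed, could influence the rate seen by both measures. Still, the resulting switches would be real perceptual switches. Absolute rates may change with the imaging display, but from what I know of rivalry, individual differences are fairly stable, and the project needs only a relatively fast group.

Selecting extremes also invites luck. A volunteer could rank highly after extra coffee or an unusually alert morning. Getting the same ten on two separate days makes that a poor explanation, and a little regression toward the mean would not defeat the purpose. The correlation of 0.9 leaves some disagreement in ordering, but none of it changes who crosses the invitation line. Nor does eligibility force any substitutions.

I can find no remaining doubt for which another screening test would be likely to change an invitation. I am confident that these are the ten fastest switchers among our forty on this task, and we should book them.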